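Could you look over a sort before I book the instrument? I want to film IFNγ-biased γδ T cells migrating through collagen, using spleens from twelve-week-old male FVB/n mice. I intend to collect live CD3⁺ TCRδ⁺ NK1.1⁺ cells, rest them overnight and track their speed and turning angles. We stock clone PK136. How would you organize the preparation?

I would test the gate before filming anything. NK1.1 favors CD27⁺, IFNγ-biased γδ T cells in C57BL/6J, but favors CD27⁻, IL-17-biased cells in FVB/n lung and lymph nodes. That reversal is known for young adult females of one colony. It is unsettled for male spleen, so check whether your gate would have you tracking the wrong population.

Set aside pilot splenocytes from your males and from C57BL/6J controls. Give them three hours with PMA, ionomycin and brefeldin A, leaving some unstimulated to expose background and marker shifts. Stain NK1.1, CD27, IFNγ and IL-17A together, and place gates with fluorescence-minus-one controls.

A marker is useful only if its positive fraction has a higher percentage of IFNγ producers and a lower percentage of IL-17A producers than all γδ T cells. Discard any marker that misses either requirement.

CD27 is the first substitute to try, although its sort purity and recovery in FVB/n are not established. If it qualifies and NK1.1 does not, collect fresh CD27⁺ γδ T cells for imaging, whatever their NK1.1 signal.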